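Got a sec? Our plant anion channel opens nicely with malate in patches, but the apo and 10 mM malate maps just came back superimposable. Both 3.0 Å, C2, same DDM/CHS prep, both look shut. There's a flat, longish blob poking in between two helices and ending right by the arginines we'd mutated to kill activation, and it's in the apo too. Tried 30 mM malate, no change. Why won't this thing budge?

My best bet is that the blob is CHS, holding the channel shut. A flat, elongated density fits a sterol, and its succinate end carries a carboxylate that could sit on those arginines much as malate would. That would explain its presence in the apo, and CHS is so concentrated in the micelle that even 30 mM malate might lose.

Fit CHS and see whether its carboxylate reaches the arginines, checking in C1 too. A fit alone won't prove competition. The quickest functional test is to add CHS to patches and see whether malate activation falls against a vehicle control, though a negative could just mean poor delivery.

For the next grids, purify without CHS from solubilisation onwards, since bound sterol may not wash out. Try plain DDM or exchange into LMNG, and check by size exclusion. GDN is an option, but its steroid could resemble your blob. Split the prep, keeping 10 mM pH-adjusted malate throughout in one half, to separate malate's effect from CHS removal. If the protein suffers, move promptly into nanodiscs with soy lipids.

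Use symmetry expansion and focused classification on the pore and its side openings, starting with your existing particles, since C2 averaging can hide minority states. Compare pore contents and side chains, because a lipid-plugged pore and a clear one can have nearly identical backbones.

If the blob survives a CHS-free prep, suspect a co-purified lipid or sterol and try lipid mass spectrometry. If it vanishes but every class stays shut, opening may need a bilayer or the voltage your patches supply, so try nanodiscs or a mutant that favours opening.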